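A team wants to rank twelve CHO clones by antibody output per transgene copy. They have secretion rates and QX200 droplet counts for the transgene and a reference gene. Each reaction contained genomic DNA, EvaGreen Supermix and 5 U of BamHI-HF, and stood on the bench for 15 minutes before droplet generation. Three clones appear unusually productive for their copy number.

**What would most people do first?**

They would divide output by measured copies, assuming that the enzyme had cut.

**Why could that misrank the clones?**

BamHI-HF may barely cut in this mix at room temperature. Tandem copies then share a droplet and count once, inflating output per copy.

**What should precede the ranking?**

Evidence is limited, so incubate DNA and enzyme in this mix for 15 minutes at room temperature and, separately, at 37 °C. Run both on a gel beside uncut DNA and a digest in the enzyme's own buffer. Recount using a condition matching that digest.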